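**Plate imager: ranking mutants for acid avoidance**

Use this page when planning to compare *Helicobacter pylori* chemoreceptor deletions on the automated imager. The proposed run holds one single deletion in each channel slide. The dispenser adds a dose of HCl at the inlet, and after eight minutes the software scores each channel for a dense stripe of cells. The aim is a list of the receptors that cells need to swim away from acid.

1. Do not assign receptors from stripes. Cells lacking TlpB form no band after an acid dose, yet flee acid within seconds.
2. Include combined deletions, because every single knockout still escapes.
3. Move to a video microscope and leak 100 mM HCl continuously from a microinjection needle. Record from 5 seconds before insertion to 20 seconds after, which captures escape itself.
4. Normalize swimming tracks to pre-insertion counts, so that culture density does not decide the result.
5. List a mutant as escape-defective only if it keeps swimming near the tip while wild type flees.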